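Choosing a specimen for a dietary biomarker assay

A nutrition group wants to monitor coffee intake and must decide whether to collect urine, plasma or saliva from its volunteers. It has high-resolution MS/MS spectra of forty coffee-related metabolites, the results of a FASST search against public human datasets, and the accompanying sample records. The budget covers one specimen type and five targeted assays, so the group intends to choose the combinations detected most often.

Scores from an indexed search describe simplified spectra, in which peaks that contradict a match may be missing. Counts based on them can be inflated as much as tenfold or so, and unevenly enough to change which specimen ranks first. The size of the effect is not established for every compound class and must be measured. Examining a handful of mirror plots cannot correct it.

The essential task is therefore to rescore every hit. Retrieve each original spectrum by its universal spectrum identifier, and put aside those that are unavailable. Pair the unfiltered query and hit peaks one-to-one within 0.02 Da, and calculate

cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²).

Here a and b are consistently scaled intensities. The numerator uses paired peaks, whereas the denominator uses every peak and thus penalizes unmatched signal. This work can be omitted only for tools that already score raw spectra, as verified on a random subset.

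Retain hits above 0.7 with at least three matched ions, tuning these limits against borderline mirror plots. Sparse spectra require manual review. Record survival separately for each query instead of applying one correction factor.

Next, search the forty references against established libraries at the same thresholds, disregarding putative entries. Sort the matches into identical compounds, equivalent ions, isomers and different structures. Report the proportion of retained hits whose query matches an isomer or a different structure. Because unknown compounds are not covered, this gives a minimum for ambiguity and is not a false discovery rate.

Finally, add the sample records and rank the combinations, stating whether spectra or samples were counted. Compare rankings before and after rescoring, and check that a specimen's lead does not merely reflect the instruments used.

Real metabolites with noisy or mixed spectra may be rejected, and those retained are still putative. Before committing the budget, confirm the chosen five against standards under identical conditions, for example with retention times within 0.1 minutes and collision cross sections within 2%.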